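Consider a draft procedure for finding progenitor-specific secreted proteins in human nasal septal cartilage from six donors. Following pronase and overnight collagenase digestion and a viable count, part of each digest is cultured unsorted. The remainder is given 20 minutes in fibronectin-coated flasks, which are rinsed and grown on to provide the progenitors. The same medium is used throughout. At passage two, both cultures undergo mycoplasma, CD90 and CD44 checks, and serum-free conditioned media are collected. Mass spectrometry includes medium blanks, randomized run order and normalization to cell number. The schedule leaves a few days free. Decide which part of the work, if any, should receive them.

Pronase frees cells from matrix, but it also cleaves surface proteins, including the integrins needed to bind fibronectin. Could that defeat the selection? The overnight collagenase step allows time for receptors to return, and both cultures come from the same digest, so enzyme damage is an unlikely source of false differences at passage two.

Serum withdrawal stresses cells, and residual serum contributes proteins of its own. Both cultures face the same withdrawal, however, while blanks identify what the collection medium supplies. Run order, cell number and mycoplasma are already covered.

What shows that the attached cells are progenitors? CD90 and CD44 cannot, because ordinary chondrocytes express both after expansion. Everything rests on few other cells sticking within twenty minutes, yet chondrocytes also have fibronectin receptors. If half the digest attached, even capturing every progenitor would enrich them only twofold, and the two cultures would be much alike.

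How many will stick is beyond what argument can tell. On the limited experimental evidence available, around half of freshly digested septal cells can attach in that time. Results with this selection are mixed between laboratories, so the figure needs checking with these enzymes, flasks and rinses.

Give the spare days to measuring the attached fraction in the first digests. Count the cells in the pooled supernatant and rinses, subtract them from the viable input, and cross-check against microscope counts of attached cells, since handling losses inflate the estimate. A small fraction would be consistent with enrichment, without proving it. If a large share attaches, hold the proteomics and derive the progenitors from low-density clones that show sustained proliferation.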